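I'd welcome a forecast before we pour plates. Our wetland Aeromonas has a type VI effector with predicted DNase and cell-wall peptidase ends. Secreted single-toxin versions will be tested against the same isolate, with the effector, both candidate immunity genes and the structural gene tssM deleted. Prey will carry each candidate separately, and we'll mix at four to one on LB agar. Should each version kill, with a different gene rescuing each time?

People often worry about the prey firing back, but without tssM yours cannot. My concern is that the organism making the agent is also your sole indicator of its effect. An indicator stripped of its specific protection may still be insensitive, and then neither attack nor defence leaves a trace.

You might get your two clean pairs. But the peptidase could also leave every prey strain untouched, making its immunity gene seem idle. Aeromonas can show this resistance to a functional, delivered domain. It is unexplained, and too little is known to give you odds.

Add a foreign prey now. E. coli is a sensible candidate if expressing each domain harms it, with the peptidase routed to the periplasm. Identify the attacker's other antibacterial effectors, ideally by comparing wild-type and secretion-deficient secretomes, since some lie far from the secretion genes. Delete them and the native copy of yours, verify Hcp release, and deliver your constructs to both species carrying empty vector, each candidate or both.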